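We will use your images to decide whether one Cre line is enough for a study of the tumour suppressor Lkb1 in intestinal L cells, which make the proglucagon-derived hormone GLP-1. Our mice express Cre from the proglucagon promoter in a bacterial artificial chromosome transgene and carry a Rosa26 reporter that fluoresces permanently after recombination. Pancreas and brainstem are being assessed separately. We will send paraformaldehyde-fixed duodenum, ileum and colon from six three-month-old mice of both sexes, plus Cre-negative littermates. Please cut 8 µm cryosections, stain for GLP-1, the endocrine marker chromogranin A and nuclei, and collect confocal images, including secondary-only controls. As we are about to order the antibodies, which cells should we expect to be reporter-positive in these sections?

A permanent reporter marks every cell that has ever expressed enough Cre, together with its descendants, whereas GLP-1 staining shows present expression. L cells should carry both signals, appearing as scattered epithelial cells that are more frequent in ileum and colon than in duodenum. Related endocrine cells share overlapping hormone programmes, so some should be reporter-positive with little GLP-1. Chromogranin A can be weak in L cells, so its absence alone would not indicate stray recombination.

Recombination in epithelial stem cells would produce ribbons running up from the crypts. That seems unlikely, because proglucagon normally switches on after endocrine commitment. Autofluorescent macrophages could mimic labelled cells, but your Cre-negative littermates cover that.

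The tissue beneath the epithelium is harder to dismiss. Even brief transgene activity in an embryonic mesenchymal precursor would leave labelled fibroblasts or smooth muscle cells at three months, long after the promoter had fallen silent. A bacterial artificial chromosome improves fidelity without excluding such a history. This matters particularly for Lkb1, because its loss in gut mesenchyme is sufficient to drive polyps. A small, long-lived stromal population could therefore produce growths that you would wrongly attribute to L cells, and examining pancreas and brainstem would not reveal it.

My forecast is that most labelled cells will be L cells and their endocrine relatives, with a real risk of a sparse population of smooth muscle or myofibroblast-like cells lacking both GLP-1 and chromogranin A. I am confident about the endocrine labelling and less sure of the stromal labelling. Add an alpha smooth muscle actin antibody to your order, and have us image the full wall thickness in all three regions. If those cells are labelled, this Cre line alone will not support an L-cell-specific conclusion.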